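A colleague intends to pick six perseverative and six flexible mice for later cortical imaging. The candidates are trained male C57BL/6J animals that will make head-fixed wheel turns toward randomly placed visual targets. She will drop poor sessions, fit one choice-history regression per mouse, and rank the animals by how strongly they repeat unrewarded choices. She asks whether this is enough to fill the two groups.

This ranking may sort mice by how often they disengage. Pooled fits show error repetition even after poor sessions are removed, probably because of stretches spent choosing one side without regard to the stimulus. Engaged trials tend to show switching.

She should first classify trials by engagement. A GLM-HMM, which infers hidden states with separate logistic choice rules, will serve. She should fit stimulus and bias inputs from several starts, compare one to four states on held-out sessions, and recognise engaged states by psychometric steepness alone. Using a posterior cutoff near 0.8, she can then refit each state's history weights, sorting past as well as current trials and leaving lags as they occurred.

Before calling any mouse a switcher, she must show that it exceeds simulated animals with state changes but no history effects, processed identically, since the split could generate switching.

I recommend postponing selection until pooled and state-specific weights are tabulated together. Engaged estimates will be imprecise, so she should form groups only where those estimates clearly separate the animals.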